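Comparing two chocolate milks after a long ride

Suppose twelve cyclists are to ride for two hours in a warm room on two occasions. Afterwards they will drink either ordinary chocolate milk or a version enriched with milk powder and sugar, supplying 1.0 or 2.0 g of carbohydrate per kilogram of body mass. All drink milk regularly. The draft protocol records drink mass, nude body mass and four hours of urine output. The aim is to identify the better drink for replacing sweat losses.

This protocol needs stool collection. Hard exercise may impair carbohydrate absorption, even in habitual milk drinkers, and unabsorbed sugar carries water out through the bowel. Intake minus urine therefore tends to flatter the enriched milk. A crossover does not remove an error that follows the drink.

Collect stool separately from urine, weigh it and note its consistency. Enter zero when none is passed. Take water consumed as drink mass minus solids, plus any other water, and calculate:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Dry samples to find the fraction, or try 0.75 to 0.90. Report the ranking as unresolved if it changes across that range. Plot each cyclist's difference between drinks, since one bout of diarrhoea can outweigh several people's urine savings.

Record symptoms and breath hydrogen at baseline and half-hourly for at least four hours to detect malabsorption, and ask about later diarrhoea. Evidence on the size of these losses is thin, so let your own measurements decide which milk performs better.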